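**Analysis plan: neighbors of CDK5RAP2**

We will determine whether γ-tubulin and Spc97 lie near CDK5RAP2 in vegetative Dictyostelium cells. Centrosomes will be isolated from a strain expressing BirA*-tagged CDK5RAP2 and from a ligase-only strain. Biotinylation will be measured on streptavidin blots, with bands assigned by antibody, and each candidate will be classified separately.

Weak labeling will not exclude a candidate. In such preparations, γ-tubulin is faint with either itself or CDK5RAP2 as bait, yet its fusion strongly biotinylates CDK5RAP2. We will therefore retest any faint candidate as a BirA* bait, without assuming that Spc97 will show the same gain.

Fusions will qualify through correct localization and labeling of neighbors, regardless of their own band strength. Pairs unsupported in both directions will go to another assay. We will score proximity whenever a qualifying fusion labels the other protein above control, in a band resolved from its own.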